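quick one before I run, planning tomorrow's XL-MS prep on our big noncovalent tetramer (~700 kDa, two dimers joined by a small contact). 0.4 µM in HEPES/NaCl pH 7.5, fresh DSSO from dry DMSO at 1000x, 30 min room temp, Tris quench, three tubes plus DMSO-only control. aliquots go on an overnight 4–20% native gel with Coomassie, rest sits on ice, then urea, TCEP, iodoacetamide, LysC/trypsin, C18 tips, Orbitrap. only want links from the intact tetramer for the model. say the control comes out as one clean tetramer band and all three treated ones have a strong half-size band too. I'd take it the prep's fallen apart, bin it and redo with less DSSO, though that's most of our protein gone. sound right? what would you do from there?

Taking 1000x as molar excess, you have 0.4 mM DSSO against roughly 0.15 mM lysine, assuming about 380 lysines per tetramer. That is enough to modify plenty of surface and remove positive charge, so weakening a small contact is plausible. The clean control argues against bad starting protein or DMSO damage. Collisions between tetramers are a minor worry at 0.4 µM, and would give larger species anyway.

What the gel cannot tell you is when the dimers separated. The reaction lasts 30 minutes, while an overnight run lasts roughly thirty times longer and pulls separated halves away from each other, preventing reassociation. If Coomassie is present during the run, it adds further stress. A small interface may receive no bridging crosslink, so a tetramer could stay intact throughout labelling, acquire useful links within each dimer, and split only afterwards. The control does not exclude this, because its lysines are unmodified. All three tubes would behave alike under either explanation.

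Dissociation during the reaction remains possible, and digesting everything would then mix in links from free dimers. Even so, a half-size band alongside the tetramer means you still have material worth recovering. Using less DSSO might preserve the contact, but it would also give fewer bridging links, and you would spend scarce protein finding out. At roughly 0.28 mg/mL, each 100 µL you have kept holds about 28 µg, so a microscale separation is realistic.

I wouldn't bin it. Before adding urea, run the quenched material on a small, cold size-exclusion column in your HEPES/NaCl, with the control as a reference, and digest only the tetramer peak. Mostly tetramer would point to splitting in the gel. A substantial dimer peak could reflect dissociation in the tube or on the column, but you would have removed it either way. I am confident the gel alone risks condemning a usable prep, though less sure where the split happens. Redo it only if too little tetramer comes back.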